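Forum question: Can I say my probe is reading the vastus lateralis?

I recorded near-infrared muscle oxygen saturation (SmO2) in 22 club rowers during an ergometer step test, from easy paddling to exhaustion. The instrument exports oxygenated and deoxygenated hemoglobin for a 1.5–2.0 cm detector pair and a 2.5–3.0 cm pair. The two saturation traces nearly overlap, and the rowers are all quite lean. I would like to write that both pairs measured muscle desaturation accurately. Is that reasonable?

Best answer: Your traces come from light that has crossed skin, fat and muscle, and the instrument uses the slope of log amplitude against distance. Thin absorbers such as pigment mostly shift the intercept, so they cancel. A few millimetres of fat, however, occupy part of both sampled volumes. Fat resembles muscle in saturation at rest but changes less during exercise, so your traces could overlap while both understate the fall, even in lean rowers.

Measure adipose thickness at everyone's probe site. Calculate each fall as SmO2 during easy paddling minus SmO2 at exhaustion. For each pair, plot and fit fall = a + b × thickness, reporting b with its confidence interval. A negative slope supports dilution, unless sex or fitness explains it. A flat slope is inconclusive in a small, uniformly lean squad.

Also add the two hemoglobin forms to get HbT, and calculate 100 × (HbT_long − HbT_short)/HbT_short. A positive value suggests layering, because muscle holds more hemoglobin than fat.

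For now, write that the choice of separation made little difference and that fat's contribution is unknown.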